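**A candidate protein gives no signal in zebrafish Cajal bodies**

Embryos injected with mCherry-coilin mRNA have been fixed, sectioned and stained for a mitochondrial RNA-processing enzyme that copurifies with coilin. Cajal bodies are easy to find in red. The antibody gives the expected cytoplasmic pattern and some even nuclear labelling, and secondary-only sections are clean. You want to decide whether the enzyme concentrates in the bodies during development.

**Possible causes:** The enzyme may not be enriched, or the antibody may fail specifically inside the bodies through poor penetration or covered epitopes. Labelling in the surrounding nucleoplasm cannot separate these explanations. Staining coilin or mCherry addresses penetration alone.

**Diagnosis:** Give the same antibody bodies in which you can already see the enzyme. Inject mRNA encoding a GFP fusion, alone and with the marker, omitting the mitochondrial targeting sequence while sparing the epitopes. Stain control and experimental sections together in far-red. Choose bodies by GFP, including weakly expressing cells, and verify that dispersed fusion is labelled. After background subtraction, compare the body-to-nucleoplasm ratios for GFP and antibody.

**Action:** When the antibody mirrors GFP, describe the endogenous result as "no detectable enrichment". When GFP alone is enriched, leave recruitment unresolved, change the fixative, detergent or antibody, and rerun the control. When the fusion avoids Cajal bodies, the antibody remains untested there.

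**Caution:** The frequency of this fault is unknown and these fixes are unproven. Fusion recruitment does not demonstrate endogenous recruitment.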